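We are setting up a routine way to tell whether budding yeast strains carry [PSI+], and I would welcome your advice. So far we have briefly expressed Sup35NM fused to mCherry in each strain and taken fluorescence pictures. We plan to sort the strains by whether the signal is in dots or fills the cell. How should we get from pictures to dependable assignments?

The pattern in each picture depends both on whether the cell holds prion aggregates and on whether the glowing molecules can join them. With Sup35NM-mCherry, much of the light probably comes from breakdown products that cannot. As a result, signal usually fills the cell even in true [PSI+] strains, and your sorting rule could misassign entire strains. Leave any strain with only that evidence unassigned.

First, and above all, build the routine around Sup35NM-GFP. Where red is necessary, choose Sup35NM-TagRFP-T. Do not spend time on PEP4 or PRB1 deletions or MG132, which fail to restore the dots.

Second, run two standards every time, one known to be [PSI+] and one [psi-][pin-]. Match their construct and treatment to the unknowns, for example 50 µM copper sulfate for a copper-driven promoter. Take the briefest induction that produces clear dots in the positive standard, and discard negative calls whenever it lacks them.

Third, measure the percentage of dotted cells and read it against both standards. Log rings and rods on their own, as these suggest that a [psi-][PIN+] cell is starting new aggregates.

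Fourth, back up each assignment another way. Either detect SDS-resistant Sup35 by semi-denaturing agarose electrophoresis or, with an appropriate nonsense allele, see whether three passages on 4 mM guanidine hydrochloride abolish suppression.

The breakdown explanation remains a hypothesis, which you can probe yourself. Make non-denaturing glass-bead lysates of both standards with each reporter, mix with room-temperature SDS buffer and run SDS-PAGE without boiling. Image the gel's fluorescence with the wells attached, since aggregates lodge there. Suspect cleavage if the positive standard has less well signal and more fragments than it does with GFP. A western blot cannot substitute, because the TagRFP-T fusion is also heavily degraded yet works, apparently because its fragments are dark.

This advice concerns overexpressed yeast Sup35NM with a two-residue linker and C-terminal tag. Other mCherry fusions may be fine, provided each passes its own positive control.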